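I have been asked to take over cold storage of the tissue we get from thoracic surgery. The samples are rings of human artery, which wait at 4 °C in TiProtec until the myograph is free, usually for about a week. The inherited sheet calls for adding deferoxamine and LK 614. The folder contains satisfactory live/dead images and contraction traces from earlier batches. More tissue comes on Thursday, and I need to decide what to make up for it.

A cell can have an intact membrane and still work poorly, so live/dead images alone never tell me that storage has succeeded. That gap matters for human lung slices kept cold for three or four weeks and rewarmed in the same solution. There, iron chelators can depress metabolism severalfold without changing the staining, and I would leave them out.

My samples, however, are arteries. Iron-dependent cold injury is well established in blood vessels, as is protection by chelators. A tentative caution about long-stored lung slices gives me no reason to give up that protection, and the contraction traces already show that our rings function after storage.

I will therefore follow the sheet. On Thursday I will add both chelators freshly at the listed concentrations, submerge the rings and refrigerate them. When the myograph is available, I will rewarm and equilibrate them as usual, then run our normal contraction and relaxation checks before collecting data. I do not need to spend tissue on a chelator-free group.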